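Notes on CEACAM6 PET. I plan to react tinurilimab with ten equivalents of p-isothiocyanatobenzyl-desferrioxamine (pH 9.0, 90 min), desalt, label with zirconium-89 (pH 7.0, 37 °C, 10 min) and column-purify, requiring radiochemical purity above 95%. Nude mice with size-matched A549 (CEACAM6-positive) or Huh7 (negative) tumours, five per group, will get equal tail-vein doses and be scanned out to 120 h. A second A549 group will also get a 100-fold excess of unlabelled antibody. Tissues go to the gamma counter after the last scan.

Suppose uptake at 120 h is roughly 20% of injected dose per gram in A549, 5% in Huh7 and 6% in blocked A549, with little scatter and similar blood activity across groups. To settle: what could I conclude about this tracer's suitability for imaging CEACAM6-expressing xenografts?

Those results would show that the tracer is suitable for imaging CEACAM6-expressing xenografts in this model, with high, target-specific uptake at 120 h.

A549 uptake is about four times that in Huh7, and excess unlabelled antibody cuts it by 70%, almost to the negative tumour's level. Roughly 14 of the 20 percentage points therefore reflect saturable binding. The remaining 5 to 6% per gram is a reasonable background for an intact IgG retained passively in a tumour. Blocking within the same tumour line excludes vascular differences between A549 and Huh7 as the explanation, and similar blood activity shows that the groups had comparable tracer available.

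Could chelators on random lysines have damaged the binding site? Ten equivalents typically leaves only a few chelators per antibody, spread among some eighty or ninety lysines, so serious damage would require an unusually reactive lysine at or near that site. If that had happened, A549 uptake would sit close to Huh7 uptake and there would be little to block. The large blockable signal shows that ample binding survives conjugation and labelling. Any modest loss would lower specific uptake and could not create this pattern.

The conjugation and labelling can stay as planned. The conclusion to record is that zirconium-89 tinurilimab accumulates specifically in CEACAM6-positive xenografts and clearly distinguishes them from negative tumours at five days.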